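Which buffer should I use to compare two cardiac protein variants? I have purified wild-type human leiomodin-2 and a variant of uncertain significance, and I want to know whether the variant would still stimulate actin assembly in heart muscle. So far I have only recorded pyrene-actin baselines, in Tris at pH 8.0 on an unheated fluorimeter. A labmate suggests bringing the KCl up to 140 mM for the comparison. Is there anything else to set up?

Topping up the KCl is the common way to make a buffer "physiological", but it can hide activity that a protein has in the body. Electrostatic binding gets weaker, and you still lack the warmth and lower pH that encourage actin assembly. You might wrongly label your variant nonfunctional.

Find a heated holder and change all three things together. Start at 37 °C with 100 mM KCl and MOPS brought to pH 7.0 while warm, keeping your usual magnesium, EGTA, ATP and DTT. Verify the liquid's temperature, and use less actin if its lag becomes too brief. Titrate both proteins, expressing each maximum slope as a multiple of actin's own slope in that buffer.

Then test both at 25 mM KCl, pH 7.8 and 20 °C. Activity only there means that the protein works but is sensitive to conditions. If a protein fails everywhere, check a fresh preparation before blaming the mutation. If the warm runs work, increase KCl toward 150 mM.

The basis for this advice is narrow, as it comes from activated talin-vinculin. Leiomodin may respond differently, so establish the wild type's behavior first.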